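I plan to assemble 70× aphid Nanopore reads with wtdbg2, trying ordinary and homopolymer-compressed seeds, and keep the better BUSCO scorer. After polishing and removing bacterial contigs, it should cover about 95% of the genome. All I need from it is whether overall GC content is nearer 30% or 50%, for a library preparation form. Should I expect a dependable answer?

Keeping one of two differently produced results can lose whatever is unique to the other. That may happen here, since these seed types can assemble different genes and make different joins, probably by finding different overlaps. For a reference genome, you would compare gene lists and consider merging.

The loss matters only if the answer depends on those pieces. Joining contigs leaves their base composition unchanged, and a missing 5% of the genome could shift overall GC by at most five percentage points, and realistically far less. Your alternatives are twenty points apart. Aphid genomes are AT-rich, so expect a figure near 30%. Keep the better run, count its bases and fill in the form.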